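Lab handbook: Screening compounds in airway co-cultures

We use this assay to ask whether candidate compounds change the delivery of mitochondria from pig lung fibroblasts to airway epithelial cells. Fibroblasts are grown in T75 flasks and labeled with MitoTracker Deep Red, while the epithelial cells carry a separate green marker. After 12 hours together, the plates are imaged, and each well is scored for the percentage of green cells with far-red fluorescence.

Above all, reserve 24 hours in dye-free medium between staining the fibroblasts and adding them to the plate. Dye seeps out of newly labeled cells despite rinsing and stains epithelial mitochondria, producing a score even where nothing was delivered.

1. On the previous day, cover attached fibroblasts with 10 mL complete medium containing 100 nM dye for 20 minutes at 37°C. This loads their mitochondria.
2. Rinse thoroughly in PBS, then give five washes with 10 mL growth medium. These remove dye outside the cells.
3. Leave the flask in the incubator with 12 mL dye-free growth medium for 24 hours, and never less than overnight. Loosely held dye escapes while no recipients are present. Use a fixed interval so that plates are comparable.
4. Aspirate, rinse with PBS, trypsinize, neutralize and centrifuge. Wash the pellet in 10 mL medium twice, so that the escaped dye is left behind.
5. Count and seed at an initial 1:1 ratio, so that wells receive equal donor numbers.
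6. On every run, culture donors above recipients in 0.4 µm inserts for 12 hours. Testing the last wash alone would miss dye released later. Background is the percentage positive under labeled donors minus the percentage under unlabeled donors.
7. When establishing the assay, try rests of 1, 6, 16 and 24 hours on the screening instrument, because support for a day's rest is confined to microscopy, one dye and few cell types. Accept an interval with almost no background and no rise in median fluorescence. Donors must also stay bright, as division dilutes the label.
8. Examine hits by confocal stacks and time-lapse imaging, since dye alone may pass through contacts. Separate, moving organelles inside recipients favor transfer, whereas uniform network staining suggests leakage.
9. Retest key hits with a mitochondrially targeted fluorescent protein, which avoids free dye and requires no rest.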